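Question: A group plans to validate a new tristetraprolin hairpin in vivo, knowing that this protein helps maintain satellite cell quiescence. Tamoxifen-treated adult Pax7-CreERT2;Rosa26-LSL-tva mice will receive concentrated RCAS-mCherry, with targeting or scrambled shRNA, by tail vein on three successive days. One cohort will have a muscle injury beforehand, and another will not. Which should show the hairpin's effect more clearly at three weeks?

Model answer: The cohorts trade efficiency of delivery against a quiet baseline. Where a treatment that aids delivery also triggers the response being scored, more signal can mean less information. A less efficient condition is then better, provided that it yields enough to count.

Injury gives RCAS the dividing cells it favors, but causes activation and fusion whichever hairpin is present. A good hairpin could look inert amid all those red fibers.

The uninjured cohort should be clearer, because repeated intravenous dosing can reach enough TVA-expressing satellite cells even there. With scrambled virus, labeled single cells should be over 95% Pax7+ and under 5% MyoD+. An effective hairpin should raise both the MyoD+ fraction and the activation index, which is labeled fibers divided by labeled single cells across whole cross-sections.

This prediction is conditional, since labs disagree on how well uninjured muscle labels. Before judging the hairpin, the group should measure the mCherry+ share of Pax7+ cells in a pilot, and confirm that it exceeds the background in injected mice without TVA.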